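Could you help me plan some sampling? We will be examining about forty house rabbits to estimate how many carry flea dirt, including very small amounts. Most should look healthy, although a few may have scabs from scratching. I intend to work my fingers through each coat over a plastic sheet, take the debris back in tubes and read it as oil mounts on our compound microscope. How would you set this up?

Keep the debris dry, and compare your slides with a wet-paper test before relying on them. In fingertip brushings from dogs without visible fleas or extensive lesions, paper reads positive more often, mainly in lightly contaminated samples. Microscopy flags only about half of the dogs positive by either test on halved debris. In cat combings the tests give similar numbers, for unclear reasons, so treat an undercount in rabbits as a risk to check.

1. Brush each rabbit's whole body with your fingertips over a clean sheet. Remove hair, keep bloody crusts out and note any scabs.
2. Halve the debris before any touches oil. Code the halves so that each is read without knowledge of the other.
3. Mount one half in liquid paraffin under a 22 × 22 mm coverslip and scan at ×40.
4. Scatter the other on folded white blotting paper measuring 37 × 100 mm. View it dry at ×40, marking crusts separately from dark red, comma-shaped or round particles. Take most care here, since blood from a scab could inflate your estimate.
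5. Add three drops of sterile water and leave it to dry for ten minutes. Tap off the debris if it hides the paper, and look for reddish halos.
6. Score halos from the characteristic particles as flea dirt, halos from crusts as false positives, and halos from unmarked places as inconclusive.
7. For each paper-only positive, check the rabbit for scratched or bleeding skin. Then count how many rabbits each test alone identifies.

If paper's extra halos come from crusts, leave them out of the estimate. If they come from flea dirt, using both tests is the first thing to try, although halving gives each less chance of finding a trace and may not outperform one test on everything. In that case, continue with halves and count a rabbit when either shows dirt.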